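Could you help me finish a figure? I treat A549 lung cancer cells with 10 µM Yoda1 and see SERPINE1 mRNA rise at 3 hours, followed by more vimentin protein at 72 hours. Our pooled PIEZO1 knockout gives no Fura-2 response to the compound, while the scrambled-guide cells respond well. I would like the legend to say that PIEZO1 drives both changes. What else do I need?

Writing that legend now would credit PIEZO1 with three days of biology on the strength of minutes of calcium imaging. Yoda1's slow effects often vanish in knockouts, even at four days, but protein changes can partly survive while early transcript responses weaken. Labs differ, so test both markers yourself.

Treat both lines together at several doses, with time-matched vehicle, in at least three independent experiments. Compare baselines, genotype the pool, and recheck calcium at each passage up to your top dose. Confirm that ATP and EGF still work.

For each marker separately, calculate the retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero means full dependence, and one means none. Report its uncertainty and test the genotype-by-treatment interaction, matched by experiment.

Build the legend around strong control responses with low R, claiming only the portion removed. Confirm with siRNA, and try an intracellular calcium chelator on the early response. If vimentin still rises, test validated null clones before calling it off-target, because your pool may contain functional cells.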